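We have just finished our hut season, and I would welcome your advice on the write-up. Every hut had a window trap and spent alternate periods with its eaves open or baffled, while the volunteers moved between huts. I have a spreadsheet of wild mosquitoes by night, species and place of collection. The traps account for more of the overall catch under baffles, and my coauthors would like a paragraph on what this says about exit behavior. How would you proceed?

Each morning's catch is the outcome of mosquitoes first getting in, then staying, escaping or entering the trap. Baffles can affect arrival as well as departure, so the trap's portion may swell just because fewer end up in the room.

Hold the paragraph until you have averaged trap, room and overall numbers per hut-night for each setup, treating anophelines and culicines separately. Next, estimate the factor by which baffles multiply each number, with confidence limits and adjustment for hut, volunteer and night. For pooled data, the trap factor divided by the room factor is the change in the odds of being found in the trap.

Let the trap factor lead your account. If it is convincingly above one and overall numbers hold up, you may propose redirected exits. If it is near or below one and room numbers are down, attribute the larger portion to that decline. Lower overall numbers would suggest, without proving, that fewer entered.

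Other teams' findings go both ways and data are scarce, so see what your spreadsheet supports for each mosquito group.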